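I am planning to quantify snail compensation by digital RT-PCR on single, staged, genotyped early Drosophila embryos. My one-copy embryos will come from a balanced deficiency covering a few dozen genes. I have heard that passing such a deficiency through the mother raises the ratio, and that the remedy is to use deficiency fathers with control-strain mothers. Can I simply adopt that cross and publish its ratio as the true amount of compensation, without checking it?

That is the right cross to start with, but it earns you a working estimate that could still differ from the effect of losing snail alone.

What you heard about the shift is correct. The one-copy to two-copy ratio for snail is roughly 0.25 greater from deficiency mothers, which is half the span between no compensation and full compensation. The likeliest culprit is the mother's own genotype, and that is the reason to favor a comparison in which all mothers are alike. Counting transcripts by PCR will not remove a difference in the embryos' mRNA.

Add the reverse cross, which costs little. Process both sets of embryos together with stage-matched controls and genotyped two-copy siblings, so you can also see any change that occurs without copy loss. For each direction, divide the mean one-copy count by the mean two-copy count to get R. The share of lost expression regained is 2R − 1.

Publish both ratios if they disagree, leading with the paternal one. Since you want to claim the actual amount, confirm it with a precise deletion first.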